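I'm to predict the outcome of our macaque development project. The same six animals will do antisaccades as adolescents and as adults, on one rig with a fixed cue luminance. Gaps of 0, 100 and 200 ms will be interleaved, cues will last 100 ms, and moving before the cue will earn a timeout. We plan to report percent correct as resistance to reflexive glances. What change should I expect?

The usual objection, that different individuals make up the age groups, doesn't apply when each monkey is compared with itself.

I keep returning instead to the fact that we reward waiting and then average over however long the subject waits. If a weakness is short-lived, a subject can learn to sit it out, and the score stops saying much about it.

Our timeout may teach just that. In macaque gap tasks, the cue's hold is strongest for saccades starting about 100 ms after it, and penalising early starts could make those rarer. So I expect some capture on gap trials, though waiting may hide part of it, and perhaps an adult advantage. We would call that better resistance when it might be patience or fewer forgotten rules.

Percent correct rolls capture, lapses and timing into one figure, so I need curves of accuracy against cue-to-saccade time. I'll remove the timeout, make fixation offset the permission to move, and keep the guesses as my chance baseline. Once performance is stable at each age, I'll collect several thousand trials per monkey, covering 0–300 ms and especially 70–170 ms.

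Adults might then recover to 75% correct roughly 15 ms sooner, with the trough staying in place. Results elsewhere are mixed, so I'll check that the dip exists, bootstrap the recovery times and see whether the animals agree. I'll score capture from the portion below 50%, and calculate lapses only after each age's curve has stopped rising.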